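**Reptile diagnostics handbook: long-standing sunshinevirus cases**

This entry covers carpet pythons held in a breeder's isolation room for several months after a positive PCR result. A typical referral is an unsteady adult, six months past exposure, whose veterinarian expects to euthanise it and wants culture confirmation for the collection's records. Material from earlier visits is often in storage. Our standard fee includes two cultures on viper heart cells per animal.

1. Reserve the first culture for the oral-cloacal swab with the highest qPCR load. Compare archived swabs with new ones taken weekly into buffered saline, freezing portions as you go. Shedding persists but varies, so one terminal swab may miss the best opportunity.
2. Vortex, clarify and filter the fluid (0.45 µm), and include antibacterial and antifungal agents in the medium. This keeps mouth and gut organisms from overgrowing the cells.
3. Prepare the second culture from liver and kidney pooled at necropsy, homogenised and clarified. These organs are the most promising tissues.
4. Allocate brain and lung to histology. Although the signs point to the brain and both organs commonly show changes, expect poor recovery from them at this stage.
5. Passage about weekly with controls from uninfected animals. Confirm syncytia by supernatant qPCR, because appearance alone cannot identify the virus.
6. Freeze spare material and try another strong swab if both cultures fail, since failure does not exclude infection.
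7. Log recovery by specimen type, because these priorities rest on limited evidence and may not suit acute cases.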